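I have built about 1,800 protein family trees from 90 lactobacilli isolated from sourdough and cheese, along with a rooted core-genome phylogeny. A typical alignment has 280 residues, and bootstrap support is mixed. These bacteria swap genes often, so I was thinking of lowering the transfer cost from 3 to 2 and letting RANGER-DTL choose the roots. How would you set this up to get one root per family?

Raise the transfer cost to 5, with duplication at 2 and loss at 1. Cheap transfers give worse roots even where transfer is common. However, tuning will not rescue your most mobile families, whose reconciliation roots drift toward the tips, and your uncertain branches will add error.

1. Begin with minimal ancestor deviation (MAD) on all trees. It selects the root with the lowest root mean square of 2d(a,i)/d(i,j) − 1, where d is path length and a is the ancestor of each leaf pair i, j.
2. Reconcile those rooted trees with your core phylogeny and count transfers.
3. Use 1/2/5 rooting for families with up to about one transfer per twenty leaves. Keep MAD for the others, even if its reconciliation score is a few percent worse.
4. In widespread families, divide the smaller root clade's size by the larger's. Values should resemble the species tree's ratio if transfers seldom cross its deepest split.

That last check is only indirect. Also flag families with very uneven rates, since these can mislead MAD.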